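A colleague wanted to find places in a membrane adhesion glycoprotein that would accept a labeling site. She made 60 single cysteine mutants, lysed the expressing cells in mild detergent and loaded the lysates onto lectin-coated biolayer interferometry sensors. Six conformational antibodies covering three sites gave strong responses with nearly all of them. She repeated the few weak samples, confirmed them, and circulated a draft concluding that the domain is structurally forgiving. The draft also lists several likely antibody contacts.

The draft's conclusion needs a measurement on membrane-associated protein. Every sensor carried solubilized, lectin-selected material, which may expose epitopes differently or represent only some of the molecules. A region can look almost untouched this way while many of its mutants look misfolded in cells. Repeating the weak samples could never reveal that. I recommend the following.

1. Titrate lysate and antibodies against wild type into the linear range, because excess reagent can conceal partial losses.
2. Express each response as 100 × (mutant − mock)/(wild type − mock). Measure expression through a tag or linear epitope, and set aside anything below about 40% of wild type.
3. Mark a mutant as possibly misfolded when all six antibodies give less than 50%.
4. Most importantly, run the panel by flow cytometry on fixed, permeabilized cells with identical cutoffs, aiming for a wild-type signal above five times background. Include the strong binders. If 60 mutants are too many, make sure the sample covers conserved and buried positions.
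5. Sort mutants into retained in both, impaired in both, and format-dependent, and see whether disagreements cluster structurally. Use replicates to rule out scatter around the cutoff.
6. Test discordant mutants for surface delivery or adhesion. Lost adhesion shows that a residue matters without proving misfolding.
7. Propose epitope residues only among unflagged mutants, requiring under 25% binding for the test antibody and over 75% for noncompeting controls. Consult any available structure, since a residue can support an epitope from behind.

The evidence for large format differences is limited and their cause is unproven, so no correction factor can replace this comparison. Cytometry can also miss effects that lysates reveal, so both datasets belong in the paper. As it stands, the draft can say that most mutants retained antibody binding after solubilization and lectin capture.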